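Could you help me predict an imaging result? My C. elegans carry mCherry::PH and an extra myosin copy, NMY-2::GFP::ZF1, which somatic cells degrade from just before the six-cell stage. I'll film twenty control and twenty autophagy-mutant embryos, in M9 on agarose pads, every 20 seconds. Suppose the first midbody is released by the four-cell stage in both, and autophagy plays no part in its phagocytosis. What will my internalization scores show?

Let's put the events on a timeline. The first midbody is released by the four-cell stage, and somatic degradation starts just before the six-cell stage. By then, its reporter is enclosed in its own membrane, out of reach of the cytoplasmic degradation machinery. Engulfment adds another membrane. We therefore keep a bright green spot as the somatic background fades, and mCherry::PH shows us when it leaves the cell boundary and moves inside.

Could the tag disturb phagocytosis, which uses actomyosin? We would need degradation to remove enough total myosin to impair uptake. But the tagged protein is an extra copy, and endogenous NMY-2 has no degron. Ubiquitin-mediated removal generally targets the tagged subunit, so substantial loss of the native pool is unlikely. The tag also sits inside the midbody, away from the surface that the engulfing cell recognises, and both genotypes carry it.

Could we confuse uptake with disposal? Autophagy proteins can help process a phagosome after it forms, so the spot might linger in the mutants. That would alter its disappearance time, but we are scoring entry, which comes earlier.

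We should therefore see the first midbody internalised in essentially all scorable embryos of both groups, at similar times relative to the cell divisions, with ordinary embryo-to-embryo scatter. The reporter should remain visible through uptake, so the scores will correctly show no internalisation defect in the autophagy mutants.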